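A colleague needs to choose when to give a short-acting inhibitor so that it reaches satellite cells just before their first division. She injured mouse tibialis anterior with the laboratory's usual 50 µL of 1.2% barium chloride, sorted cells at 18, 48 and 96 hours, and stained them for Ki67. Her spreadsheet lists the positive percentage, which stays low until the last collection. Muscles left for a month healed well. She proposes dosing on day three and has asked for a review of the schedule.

The detail that matters is the 50 µL injection behind those early measurements. That volume kills most satellite cells by 18 hours and postpones division among those left. Her schedule may therefore be tuned to a delay caused by the injury protocol, and percentages alone conceal how few cells remain. Good healing does not answer this concern, because differences between volumes have largely faded by day four.

She should rebuild the time course before choosing a dosing time.

1. Switch to 10 µL of 1.2% barium chloride for both the pilot and the inhibitor experiment. This is the essential change.
2. With anaesthesia and analgesia, use a microsyringe and 30-gauge needle to inject lengthwise over about ten seconds while withdrawing. Pause before removing the needle.
3. Collect at 18 and 48 hours, together with uninjured mice. Divide the count per injured muscle by the count per uninjured muscle to obtain the fraction remaining.
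4. Check that fraction on Pax7-stained sections. About a third to a half should remain at 18 hours, and a much lower value calls for a review of delivery. Inspect several levels for undamaged tissue, correcting placement before considering more liquid.
5. Divide the cells needed per sample by a cautious pilot yield to find how many muscles to pool.
6. Add closely spaced collections with EdU labelling and a mitotic marker, extending beyond 48 hours if necessary. Ki67 shows that a cell is cycling but cannot date its division.
7. Schedule the inhibitor ahead of the first rise in mitoses, allowing for its time to act, and report cell numbers with every percentage.

She cannot simply shift her existing curve earlier, because the delay has not been established in hours. The evidence for 10 µL is also limited, so her own time course must set the schedule.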